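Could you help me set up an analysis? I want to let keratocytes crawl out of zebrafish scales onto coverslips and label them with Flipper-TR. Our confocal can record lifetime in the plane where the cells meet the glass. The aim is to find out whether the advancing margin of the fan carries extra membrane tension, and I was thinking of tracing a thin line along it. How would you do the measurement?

Replace the thin line with profiles running at least 10 µm inward from both advancing and retracting margins. On glass, U2OS and RPE1 cells have a 1–2 µm high-lifetime rim even where they retract, so check whether keratocytes share it. A peak alone would not show protrusive tension.

Repeat after 30 min in 1 µM latrunculin A, using cells that remain spread. If retracting and arrested margins are flat, keep your raw profiles. If they peak, discard the outer 2 µm and test for a longer decline at the front that vanishes with the drug.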